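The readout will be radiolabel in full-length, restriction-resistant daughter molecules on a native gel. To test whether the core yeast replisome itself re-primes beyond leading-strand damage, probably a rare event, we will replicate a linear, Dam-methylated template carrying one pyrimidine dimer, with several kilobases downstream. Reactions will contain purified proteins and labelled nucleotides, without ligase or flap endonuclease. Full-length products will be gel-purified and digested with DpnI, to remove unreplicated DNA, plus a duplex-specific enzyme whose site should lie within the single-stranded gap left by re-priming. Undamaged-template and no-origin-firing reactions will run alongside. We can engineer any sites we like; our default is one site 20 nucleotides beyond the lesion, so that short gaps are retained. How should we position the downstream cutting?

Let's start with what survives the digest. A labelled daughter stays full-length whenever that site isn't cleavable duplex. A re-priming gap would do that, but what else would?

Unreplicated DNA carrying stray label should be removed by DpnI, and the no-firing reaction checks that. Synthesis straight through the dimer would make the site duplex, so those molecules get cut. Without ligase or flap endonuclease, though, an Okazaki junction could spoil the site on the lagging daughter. If so, the undamaged reaction would at best give us a background to subtract, and a rare event could disappear in the difference. I'd rather destroy those molecules. What separates them from re-primed ones is how far the uncuttable stretch extends. A junction should affect only a short patch, so a second or third site some tens of nucleotides away ought to be cleavable. A re-priming gap would protect every site it spans.

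That only works if real gaps are long enough, which I can't establish by thinking about the fork. Experimental evidence from the yeast system, qualitative though it is, suggests that they can exceed 85 nucleotides, and that extra cuts over that distance clear most of the lagging daughters that escape at +20. We'd sacrifice the shortest gaps for a much cleaner positive.

So keep +20, add sites for two other enzymes near +50 and +85, and digest aliquots with one, two or all three alongside DpnI. Then denature the resistant band to see what it contains. Short Okazaki fragments identify contaminants, and a stalled strand alone indicates no restart. Use the narrowest window that removes the former, and score re-priming by a damage-dependent restart strand several kilobases long accompanying the stalled one.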